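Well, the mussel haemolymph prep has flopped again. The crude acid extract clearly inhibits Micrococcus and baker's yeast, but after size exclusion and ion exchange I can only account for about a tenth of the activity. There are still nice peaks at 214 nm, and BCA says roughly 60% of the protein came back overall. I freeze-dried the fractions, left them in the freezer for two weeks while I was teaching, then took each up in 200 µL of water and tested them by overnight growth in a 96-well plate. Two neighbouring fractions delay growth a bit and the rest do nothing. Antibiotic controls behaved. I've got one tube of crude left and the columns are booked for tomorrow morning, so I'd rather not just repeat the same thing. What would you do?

I'd hold back the crude and recombine the fractions you already have. My best bet is that you separated components that work together, or spread the activity too thinly to detect.

Today, test a proportional pool of everything, the two weak fractions together and separately, and a crude dilution series, all at equivalent starting volumes. An overnight Micrococcus plate will read out before your booking. If pooling restores activity, omit fractions in turn to find the partners.

If it doesn't, suspect material left in the tubes, since acid-extracted peptides often redissolve poorly in water. Rinse the original tubes with a little 0.1% acetic acid and test that tonight too, with a solvent blank. Next comes salt concentrated by freeze-drying, which masks cationic peptides. Spike a little crude into an inactive fraction, and desalt on C18 if it loses potency. Finally, the peptide may still be on a column, so collect, desalt and test a high-salt strip. BCA and A214 mostly track bulk protein and can miss that loss.

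If nothing is clear by morning, give up the slot and put a quarter of the crude on C18, eluting with 10, 40 and 80% acetonitrile in 0.1% TFA. Dry, redissolve in 0.01% acetic acid and assay immediately by radial diffusion, which needs only about 5 µL.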